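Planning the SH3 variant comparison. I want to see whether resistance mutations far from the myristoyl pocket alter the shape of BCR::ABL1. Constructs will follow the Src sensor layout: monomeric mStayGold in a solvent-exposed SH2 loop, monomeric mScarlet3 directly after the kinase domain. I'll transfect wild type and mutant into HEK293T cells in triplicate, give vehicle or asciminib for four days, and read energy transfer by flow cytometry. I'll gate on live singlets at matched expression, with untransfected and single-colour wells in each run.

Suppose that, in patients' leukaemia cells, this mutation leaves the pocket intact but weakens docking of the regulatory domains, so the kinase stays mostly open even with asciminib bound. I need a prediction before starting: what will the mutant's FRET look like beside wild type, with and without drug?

Let's draw the geometry first. In closed ABL1, SH2 docks against the kinase C-lobe, near our acceptor. On opening, SH2 moves away, often towards the top of the N-lobe, so we expect closing to raise FRET.

Now suppose every control passes, yet the mutant looks just like wild type. Working backwards, we reach something that gating and single-colour wells cannot check, which is the movement our sensor actually reports. Asciminib bends the kinase's C-terminal helix, right beside the acceptor, and our mutant still binds drug. We could therefore get a signal from binding without docking. To erase the difference, though, that local movement would have to outweigh SH2 travelling several nanometres. With some flexibility in the fluorophore attachment, a small residual response is more likely.

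We could also be misled if SH3 came loose while SH2 stayed docked, because SH3 carries no label. But we are supposing that the regulatory domains undock and the kinase stays mostly open. SH3 and SH2 act as a coupled clamp, so our donor should move too.

Finally, could HEK293T cells restore the closure that fails in leukaemia cells? They would need to supply something that compensates for a damaged contact within the protein. That is unlikely for an overexpressed construct. These cells also do not depend on BCR::ABL1, so four days of drug should not strongly select away the responders.

We should therefore expect the mutant's FRET in vehicle to be similar to or somewhat below wild type, with the gap limited because wild-type BCR::ABL1 is already substantially open. Asciminib should clearly raise wild-type FRET, while the mutant rises only slightly and stays well below treated wild type. The clearest separation will be with drug, so our key comparison is the size of the drug response in each construct.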